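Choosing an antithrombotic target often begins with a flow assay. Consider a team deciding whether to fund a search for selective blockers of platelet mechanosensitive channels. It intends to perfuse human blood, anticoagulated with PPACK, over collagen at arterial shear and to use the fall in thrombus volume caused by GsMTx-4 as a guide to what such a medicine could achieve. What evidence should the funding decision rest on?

Test GsMTx-4 both with and without a P2X1 antagonist before committing to the target. Divide each donor's sample among vehicle, 2.5 µM GsMTx-4, 1 µM NF449, and the two inhibitors together. The peptide's reduction relative to vehicle is its overall effect. The combination's reduction relative to NF449 alone tests for action beyond P2X1. Quote each with its own reference volume.

The reason is that GsMTx-4 is not fully selective. In washed platelets it suppresses about two-fifths of the calcium response through P2X1, an ATP-gated channel that supports thrombus growth. If the same happens in blood, as is inferred, the vehicle comparison could promise more than a selective medicine would deliver.

Under these flow conditions, substantial inhibition persists in the presence of NF449, pointing to a principal target other than P2X1. Neither reduction is established as the truer mechanosensitive contribution, and their difference does not quantify off-target activity. Carry both into the forecast, and make funding depend on a worthwhile reduction in the comparison with NF449 alone.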